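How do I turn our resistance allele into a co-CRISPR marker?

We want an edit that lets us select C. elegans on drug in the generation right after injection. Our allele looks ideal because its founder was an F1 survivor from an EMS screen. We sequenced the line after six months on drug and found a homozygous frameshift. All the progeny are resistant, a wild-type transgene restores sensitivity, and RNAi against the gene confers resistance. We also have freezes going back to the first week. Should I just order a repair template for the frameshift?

Your marker has to work in one copy, and you have not shown that it does. Rescue and the RNAi phenocopy suggest a recessive loss of function, so expect heterozygous edits to fail selection.

The founder may have carried a second heterozygous mutation in the same complex or pathway. Once the frameshift became homozygous and sufficient, that partner was expendable. If its homozygotes were dead or sterile, selfing would tend to remove it. With nothing maintaining it, only about one fertile worm in five hundred would carry it after ten generations. Your six-month genome could easily lack it.

I would settle this before building the marker.

1. Go back to the first-week freeze, which is your most valuable sample. Save DNA with as little regrowth as possible, refreeze some animals and sequence it beside the parent, without backcrossing.
2. Keep heterozygous calls along with homozygous ones, including those well below 50% of reads. Consider missense, stop, splice and frameshift changes, and leave essential genes in. Absence from your current data is no reason to discard a variant.
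3. Use mapping to trim the list, then run RNAi on every candidate in wild type on drug. Carry on past your known gene. Partial depletion may reveal an essential partner, while a blank result rules nothing out.
4. Make the frameshift in a clean strain and challenge heterozygotes and homozygotes. If heterozygotes survive like the founder, drop the partner search and pilot the marker.
5. If they fail, compare each candidate double heterozygote with both singles at the screening dose. Look for survival of the double alone, using plenty of worms because it may be weak.
6. Balance any lethal or sterile partner, and check its genotype whenever you thaw it.

There is little evidence on how common this history is, so let the crosses decide. If both mutations are required, a single frameshift edit in wild type will not give you a usable selection, and an established co-CRISPR marker is the practical choice.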